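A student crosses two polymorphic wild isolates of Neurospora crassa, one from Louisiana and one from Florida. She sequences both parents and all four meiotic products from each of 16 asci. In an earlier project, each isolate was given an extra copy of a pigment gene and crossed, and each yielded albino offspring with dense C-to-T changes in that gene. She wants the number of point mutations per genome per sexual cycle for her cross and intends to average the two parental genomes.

Question 1. When does such an average mislead, and does it here?

It misleads when one parent is deficient in repeat-induced point mutation (RIP). The Mauriceville isolate, FGSC2225, is the familiar example. RIP acts before nuclei fuse, and a proficient partner does not rescue that genome, so expect a handful of mutations from it against a hundred or more from its mate. The average is then about half the proficient rate. In this case, each isolate has already mutated a duplication carried in its own nucleus. Both are proficient, and she can average as planned without another pilot cross.

Question 2. How should she calculate the rate?

She first identifies variants absent from both parents. She counts each mutation segregating 2:2 once per ascus, assigns it to a parent using flanking polymorphisms, and reports the rare 3:1 mutations separately.

Next she divides the genome into duplicates, their 400 bp flanks and the remainder. Duplicates are self-alignments exceeding 65% identity over at least 100 bp. She passes simulated mutations through her pipeline and divides each class's count by the fraction recovered there, because changes in repeats are easier to miss.

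Adding the classes gives corrected totals L and F for the two parents. Their rates are L/16 and F/16, and the average she wants is (L + F)/32.

Question 3. What should accompany that figure?

She should describe the mutation pattern in each genome. She can expect roughly nine in ten mutations to lie in duplicates, and most of those to be C-to-T or G-to-A changes clustered on one strand. If she reports coding mutations, she should count them directly, since scaling the total by the coding fraction would overstate them about tenfold. She should also present the average as the rate for this cross. Proficient strains differ widely, so a typical value for the species requires several crosses.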